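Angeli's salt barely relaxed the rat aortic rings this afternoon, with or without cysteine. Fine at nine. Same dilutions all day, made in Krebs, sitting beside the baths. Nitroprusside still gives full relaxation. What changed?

Most likely your Angeli's salt decomposed in the Krebs. At pH 7.4 its half-life is only two to three minutes at 37 °C, and roughly a quarter of an hour at room temperature. By afternoon you were adding mostly nitrite, a much weaker relaxant, and there was no HNO for cysteine to scavenge. The full nitroprusside response shows that the rings and their guanylate cyclase still work.

Make a fresh stock, say 10 mM, in ice-cold 10 mM NaOH, and do all the serial dilutions in the same NaOH. Keep them capped on ice and remake them daily, so the salt first meets Krebs in the bath. Keep total additions below about 1% of bath volume and run a matching NaOH control. Responses are transient, so add each dose as soon as the previous one peaks.

To confirm, give a precontracted ring about 1 to 10 µM from the new solution, which should relax it promptly. If that fails too, check the stock's absorbance near 250 nm in NaOH (about 0.8 for 100 µM in a 1 cm cuvette), or open a new vial, as moisture degrades the solid.

I would repeat this morning's curves too, since those dilutions were already decaying and probably understated potency.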